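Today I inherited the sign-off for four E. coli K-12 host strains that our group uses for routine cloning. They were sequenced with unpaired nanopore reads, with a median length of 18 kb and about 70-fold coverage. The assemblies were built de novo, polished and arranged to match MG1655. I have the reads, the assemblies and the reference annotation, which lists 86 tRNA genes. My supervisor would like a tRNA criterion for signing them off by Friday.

I should use the reference count as my target and expect all, or very nearly all, of the 86 genes in each strain.

A much lower target would be appropriate for drafts made from unpaired reads of a few hundred bases. Those reads cannot bridge rRNA operons or long tandem tRNA arrays, so contigs break there and whole loci drop out during assembly and ordering. About half the tRNA genes can go missing that way, however deep the coverage. My reads are also unpaired, but at 18 kb they comfortably cross an operon of about 5 kb with unique sequence on either side, and the arrays are shorter still. The cause of that loss is absent, and lowering my target would only let a defective assembly through.

The ordinary comparison will do, and I will work through it as follows.

1. I will run one tRNA predictor, with fixed settings, on MG1655. Its total will be my working baseline, since a predictor can differ slightly from the published annotation.
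2. I will scan all contigs of each polished assembly with those settings and record that this is what I counted.
3. I will compare the totals with the baseline, and also compare gene identities so that a gain cannot hide a loss.
4. Wherever they differ, I will align the assembly to MG1655 and find the locus responsible.
5. I will inspect the reads crossing that locus. If they contain the gene intact, I will suspect an assembly or polishing error and correct it. If they consistently join the flanks without it, I will record a probable deletion in the strain.

A strain passes this check when it matches the baseline or its few differences are supported by the reads. If one came back with only half its tRNA genes, I would withhold sign-off until I had found out why.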